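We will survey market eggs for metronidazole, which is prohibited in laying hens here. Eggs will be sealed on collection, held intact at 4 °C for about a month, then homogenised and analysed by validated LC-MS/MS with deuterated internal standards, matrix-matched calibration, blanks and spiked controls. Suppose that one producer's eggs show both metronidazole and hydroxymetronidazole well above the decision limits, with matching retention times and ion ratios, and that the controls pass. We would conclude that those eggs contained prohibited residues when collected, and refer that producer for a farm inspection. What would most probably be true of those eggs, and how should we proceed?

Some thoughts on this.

The question for me is whether anything between collection and measurement could put both compounds into eggs that never contained them. A month of storage gives chemistry some time, but metronidazole is a synthetic nitroimidazole, and I see no plausible route to it from egg constituents at 4 °C. Degradation would lower the result, and movement between yolk and white would not matter once the whole egg is homogenised. Some conversion of parent to metabolite would still require the drug to have been there.

The deuterated standards deserve a thought, since they can carry a little unlabelled compound. However, they go into every sample, so that contribution would appear in blanks containing internal standard and across all producers. The spiking solutions contain both analytes and could contaminate an extract, as could injector carryover, but clean blanks and high results confined to one producer make either unlikely. An interference from packaging or shell ink would have to reproduce the retention times and ion ratios of two different compounds, which is hard to believe.

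Could the drug have reached the shell from outside? Sealing largely excludes that after collection, and surface contamination would not readily explain the hydroxymetronidazole. Hens make that metabolite and deposit it in eggs along with the parent, so finding the pair is what I would expect after the birds were exposed.

I am therefore highly confident that such eggs would have contained prohibited residues when collected, most probably because the hens had taken in metronidazole. The analysis cannot distinguish deliberate treatment from contaminated feed or water, which is something for the inspectors to establish. I would run the survey as planned, report the result as non-compliant and refer the producer for inspection.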